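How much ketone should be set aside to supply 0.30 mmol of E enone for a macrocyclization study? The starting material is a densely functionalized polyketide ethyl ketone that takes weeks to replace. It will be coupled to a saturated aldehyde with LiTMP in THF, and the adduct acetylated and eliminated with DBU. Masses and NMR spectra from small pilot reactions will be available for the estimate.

Fix the enolization temperature before calculating anything. Add LiTMP at −78 °C, stir for 30 minutes, warm only to an internal −50 °C for 20 minutes, and recool before adding aldehyde.

The reason emerges from the mass balance. An amount n of ketone gives nY of enone, where Y is the three-step yield of both isomers together. Only the fraction f = E/(E + Z) is useful, so n = 0.30 mmol/(Yf), before separation losses.

Assuming that DBU delivers only E sets f to 1 automatically. The cold schedule does bring it near 1, so a typical small-scale yield of about 60% implies 0.50 mmol of ketone. Enolizing above −30 °C lowers f to roughly 0.75. At the same yield, that demands a third more ketone, plus an isomer separation.

Those fractions rest on few examples, so measure your own. Take two pilots through elimination, identical except that one enolate warms above −30 °C. Obtain f from crude NMR and Y from the combined isolated enone. If warming lowers f, budget from the cold pilot and hold every batch to its schedule.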